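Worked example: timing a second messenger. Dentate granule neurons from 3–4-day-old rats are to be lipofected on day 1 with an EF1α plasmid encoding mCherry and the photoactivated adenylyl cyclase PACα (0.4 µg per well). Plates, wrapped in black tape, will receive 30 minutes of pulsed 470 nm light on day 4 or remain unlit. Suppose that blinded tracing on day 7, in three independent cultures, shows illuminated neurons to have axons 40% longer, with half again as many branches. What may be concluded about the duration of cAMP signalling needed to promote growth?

Let's start with what we measure: axon shape three days after illumination, which records accumulated growth rather than cAMP itself. If a brief rise had no lasting effect, we would expect lit and unlit neurons to look alike, unless something else separated them.

Could PACα make cAMP in darkness? It can have some basal activity, but both groups carry it for the same six days. That could shift the baseline or use up some of the response, but it cannot by itself create a 40% difference. To undermine the timing, the enzyme would have to stay activated for hours after illumination. PACα switches off within seconds or so, and phosphodiesterases should clear the excess cAMP over roughly minutes. The tape limits stray activation in between.

Could light alone produce the difference, or simply make axons easier to trace? Blue-light injury usually stunts axons, and half an hour of slight warming is a poor explanation for so much growth. Brighter mCherry could reveal more fine branches, but EF1α is not a strongly cAMP-responsive promoter, so a large brightness difference three days later is unlikely. Illuminated mCherry-only neurons would be a useful confirmation that the effect requires PACα.

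We can reasonably conclude that about 30 minutes of stimulated cAMP production, on top of the resting level in these cells, is sufficient to increase axon length and branching three days later. The induced rise need not last throughout growth. We have not found the minimum duration, which would require shorter exposures, and downstream signals may well outlast the cAMP.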